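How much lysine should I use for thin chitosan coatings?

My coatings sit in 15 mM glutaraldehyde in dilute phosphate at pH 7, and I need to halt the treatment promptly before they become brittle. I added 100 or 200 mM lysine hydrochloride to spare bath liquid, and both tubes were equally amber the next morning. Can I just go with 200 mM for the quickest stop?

Equal color by morning tells you nothing about speed. More hydrochloride means more salt, which can slow the reaction, so about 50 mM may beat both doses. That optimum is tentative, so compare 20, 50, 100, 150 and 200 mM in clear bath liquid held at pH 7, reading 437 nm every five minutes for half an hour. Include 50 mM plus 150 mM NaCl to see whether salt alone causes a lag. Use the dose that colors soonest, wash afterward, and measure leftover aldehyde directly if timing is critical.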